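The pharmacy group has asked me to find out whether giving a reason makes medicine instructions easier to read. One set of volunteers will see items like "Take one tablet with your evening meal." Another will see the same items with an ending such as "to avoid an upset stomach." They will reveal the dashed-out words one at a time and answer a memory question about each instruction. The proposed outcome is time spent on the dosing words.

My first thought was that faster dosing words would mean easier instructions. But the reasons also lengthen the sentences, and in a moving window that alone can make shared words about a quarter faster. Putting the reason last does not protect the earlier words, and neither does testing memory every time. I could end up recommending wording that people read more quickly and remember less well.

I need a comparison arm with neutral endings of matching length. I will randomize volunteers to reason, neutral or short versions, keeping trial counts, fillers and questions identical. Reason versus neutral tests the content, while neutral versus short tests length.

For each contrast I will fit log(RT) ~ version * trial + (1 | participant) + (1 | item) on shared words, with version coded ±0.5 and trial standardized. The version coefficient b converts to a percentage as 100 × (exp(b) − 1). I will repeat this without the formerly final word and model recall separately. Evidence for the speedup is narrow, so the short arm will show whether it applies to our instructions.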